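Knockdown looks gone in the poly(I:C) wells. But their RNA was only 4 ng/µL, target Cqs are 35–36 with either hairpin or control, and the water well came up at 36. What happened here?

Most likely your qPCR has hit its background, so these wells can't tell you whether knockdown held. Cqs of 35 to 36 are indistinguishable from water at 36, which makes hairpin and control look alike.

The low yield probably reflects poly(I:C) killing cells or triggering RNA degradation through RNase L, especially if it was transfected. A poor extraction is the other candidate. Compare with your untreated wells: low yields throughout suggest extraction or too few cells, while low yields only with poly(I:C) implicate treatment. Late reference gene Cqs would confirm inadequate input, whereas normal ones suggest poly(I:C) has lowered the target itself.

Check the water well's melt curve or run the product on a gel. A smaller, lower-melting product suggests primer dimer, so reduce or redesign the primers. A match to your amplicon means contamination, so replace the water, primers and mix.

For the repeat, harvest at 4 to 6 hours, try five to ten times less poly(I:C), and inspect the cells before lysis. Pool wells, elute in 15 to 20 µL, and reverse transcribe equal amounts, ideally 200 ng or more, with a no-RT control. Aim for control Cqs below 30. If the transcript stays too scarce, confirm knockdown in parallel unstimulated wells and blot the treated ones, since silencing at rest may not hold during stimulation. Only if knockdown still disappears with good RNA and a clean water well would I suspect real recovery of the target and move to a knockout.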